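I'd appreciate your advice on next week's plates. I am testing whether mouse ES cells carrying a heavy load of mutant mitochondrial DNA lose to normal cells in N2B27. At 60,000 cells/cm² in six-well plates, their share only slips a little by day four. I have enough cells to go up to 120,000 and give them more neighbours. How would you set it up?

Elimination in these cultures depends on extracellular L-proline, which silences the stress response keeping defective cells alive. Extra cells probably drain that proline and protect your mutants, so go down to about 20,000 total cells/cm².

Mix the lines equally, match monocultures by total density, and give a fixed volume of fresh medium with about 0.2 mM proline every day. At days three and four, calculate 1 − (mutant fold growth in coculture / mutant fold growth alone). Experience elsewhere is mixed, so compare twofold lower and higher densities, choosing the highest score with healthy monocultures.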